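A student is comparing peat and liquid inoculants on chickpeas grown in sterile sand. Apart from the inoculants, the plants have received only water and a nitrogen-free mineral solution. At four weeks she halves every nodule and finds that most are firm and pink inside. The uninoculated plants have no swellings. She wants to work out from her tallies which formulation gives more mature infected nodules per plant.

Rejecting her colour tallies would waste sound data. The pink count arises as P = I + F, where I is pink infected nodules and F is pink pseudonodules. In chickpea given a cytokinin such as benzylaminopurine, F can be substantial after three to four weeks, and infection must be scored in stained sections. Her plants received only inoculant, water and minerals, so that source of F is absent and P is approximately I. She should count pink nodules per plant as usual and compare the formulations, with pots as replicates.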